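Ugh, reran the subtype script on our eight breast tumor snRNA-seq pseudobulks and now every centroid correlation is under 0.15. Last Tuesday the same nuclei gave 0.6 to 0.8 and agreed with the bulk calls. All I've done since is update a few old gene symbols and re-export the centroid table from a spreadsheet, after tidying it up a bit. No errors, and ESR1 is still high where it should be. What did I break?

My bet is that the tidying separated the gene names from their centroid values, most likely by sorting one column on its own. That gives correlations near zero without any errors, and leaves ESR1 in your samples untouched.

Rerun with Tuesday's centroid table, or a fresh copy from the source. If 0.6 to 0.8 comes back, the edited table is the culprit. Then check these in order:

- Compare the ESR1, ERBB2 and KRT5 rows between versions. ESR1 should be high in the luminal centroids and low in basal. If values have moved, discard the edited copy.
- Check whether the script matches genes by position, since even a correctly sorted table would then break it. Index both matrices by symbol and assert that the row names are identical.
- Count the matched genes and inspect the imported columns for trailing spaces, duplicate symbols or numbers read as text. A few unmatched genes alone wouldn't cause this collapse.

If the original table also fails, undo any symbol changes on the expression side and compare that matrix with Tuesday's, including the log transformation and gene centering.

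Once it works, apply the symbol updates in code. If this is PAM50, the usual ones are CDCA1 to NUF2, KNTC2 to NDC80 and ORC6L to ORC6.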